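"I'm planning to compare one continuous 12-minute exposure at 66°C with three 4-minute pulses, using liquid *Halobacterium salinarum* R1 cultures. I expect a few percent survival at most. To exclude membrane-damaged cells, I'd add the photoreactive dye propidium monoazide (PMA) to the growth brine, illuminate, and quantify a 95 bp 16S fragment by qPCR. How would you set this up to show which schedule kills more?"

Adding PMA straight to brine is standard, but it only weakly silences heat-killed R1, so dead-cell signal could bury your difference. Salt hampers the dye, and even with less salt you need EDTA plus a long amplicon.

Gently resuspend each pellet in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Add 5 mM EDTA for 10 minutes, and check that live rods turn round. Give half the sample 50 µM PMA. After 10 dark minutes, shake both halves gently on ice for 40 minutes, 0.5 cm from 470 nm LEDs. Lyse by diluting tenfold in water, then amplify a 579 bp 16S target.

Start with controls. PMA should leave live cells' threshold cycle almost unchanged and delay killed cells (70°C, 10 minutes) by ten or more.

"How much can I trust that, and what if my controls miss?"

It gives roughly thousandfold suppression in heat-killed R1, although dead cells with intact membranes still register as living. If suppression stays poor, treat purified DNA in water and in buffer, using the long target. Suspect the dye or lamp if both fail, and the buffer if it alone fails. If neither fails, changing the EDTA and PMA doses is worth trying, without any guarantee. If live cells shift, try lowering either dose. Compare your schedules when both controls pass.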